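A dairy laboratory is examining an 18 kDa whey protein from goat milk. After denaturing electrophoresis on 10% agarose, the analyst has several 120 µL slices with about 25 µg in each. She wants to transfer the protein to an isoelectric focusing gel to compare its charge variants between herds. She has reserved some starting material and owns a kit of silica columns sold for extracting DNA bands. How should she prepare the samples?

Add about 1% fresh DTT before melting the slices, and bind the protein to the columns from 5 M NaI and 1 M NaCl.

**Question 1. Why should she depart from the kit instructions?**

A DNA procedure tends to return little protein even when hardly any escapes during loading. Most of the missing material seems to remain attached to the silica. One possible reason is that oxidation in the hot mixture links molecules into aggregates. A thiol present during melting greatly eases this loss. Her focusing buffer already contains DTT, but meeting it only at elution is not enough.

**Question 2. What exactly should she do with one slice?**

She adds 1.2 mL of 7.5 M NaI and 480 µL of 3.75 M NaCl, reaching 1.8 mL. The agarose is now about 0.67%, within the 0.8% limit for good recovery. She mixes in 18 mg of DTT and lowers the pH to a little under 5, a modest help because her protein is smaller than 25 kDa.

Only then does she apply heat, stopping when the gel has dissolved. She passes the solution through the column a portion at a time and rinses with absolute ethanol, as diluted ethanol would wash protein off. Since SDS interferes with focusing, she elutes in 7 M urea, 2 M thiourea, 4% CHAPS and 2% DTT at pH 8.5. This is somewhat less efficient than 0.1% SDS in 20 mM Tris at pH 8.

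**Question 3. How can she tell whether it worked?**

Support for the reductant's effect is narrow, so she should take known amounts through with and without DTT at melting. She then runs matching proportions of input, desalted flow-through, rinse and eluate on SDS-PAGE, using diluted input as standards. A flow-through band calls for more salt or acid. Protein unaccounted for is probably on the membrane, which calls for checking the DTT and trying SDS elution.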